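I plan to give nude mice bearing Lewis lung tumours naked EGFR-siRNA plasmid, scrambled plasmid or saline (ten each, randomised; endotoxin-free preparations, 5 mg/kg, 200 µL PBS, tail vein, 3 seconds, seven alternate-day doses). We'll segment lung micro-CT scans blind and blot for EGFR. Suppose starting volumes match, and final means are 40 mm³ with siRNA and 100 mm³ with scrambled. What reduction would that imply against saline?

The reduction against scrambled plasmid is (100 − 40)/100, or 60%. Carrying that figure over to saline depends on whether the scrambled plasmid itself changes tumour growth.

Scrambled controls come from work with short synthetic RNAs, whereas a bacterial plasmid also carries unmethylated CpG motifs. These can stimulate TLR9 even in endotoxin-free preparations, and nude mice retain the macrophages and natural killer cells that respond. However, strong cytokine and antitumour responses to intravenous plasmid largely depend on cationic carriers, which protect the DNA, concentrate it in the lung and promote endosomal uptake. Here, roughly 100 µg of naked DNA per dose is degraded and cleared within minutes, mainly by the liver. The backbone would have to suppress growth by a fifth, making the saline mean 125 mm³, just to move the reduction from 60% to 68%. A large effect on an aggressive Lewis lung tumour is unlikely.

The three-second injection might also suggest hydrodynamic delivery, with its accompanying liver injury. That method relies on a volume near 8 to 10% of body weight, roughly 2 mL in a mouse. The planned 200 µL is a tenth of that and should behave as an ordinary bolus, with any handling effect shared by the saline group. Modest delivery could make efficacy harder to achieve, but it gives no reason for the two controls to differ.

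The saline mean should therefore be near 100 mm³, implying a reduction of about 60% in final tumour volume against saline as well. The figure to report is one minus 40 divided by the measured saline mean, which the design already supplies. The EGFR blot will help establish whether the smaller tumours reflect the intended knockdown.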